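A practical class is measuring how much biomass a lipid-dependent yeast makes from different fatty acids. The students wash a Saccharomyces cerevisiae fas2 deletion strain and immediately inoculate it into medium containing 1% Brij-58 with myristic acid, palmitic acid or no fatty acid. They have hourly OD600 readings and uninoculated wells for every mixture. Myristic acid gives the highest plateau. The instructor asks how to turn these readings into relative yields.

A plateau reflects the nutritional value of a fatty acid only if cells can grow on it in the chosen carrier. That condition fails for lipid-starved Malassezia furfur and M. pachydermatis in Brij-58, which is why they are given 1% Tergitol NP-40. This class is using a Saccharomyces synthase mutant, for which Brij-58 works, so the ordinary calculation applies.

Each reading combines scattering by cells with scattering by the medium. Subtracting the matching uninoculated well leaves the cell signal, C(t) = OD(t) − blank(t). Removing the inoculum gives the gain, G = C(plateau) − C(0). Any gain without added fatty acid is background, so the yield due to an acid is Y = G(acid) − G(no acid).

Report Y(palmitic)/Y(myristic) with the spread among replicates, using equal acid concentrations and readings in the instrument's linear range. A ratio below one agrees with the known preference of these mutants for myristic acid.

The detergent can stay as it is. Immediate inoculation was also correct, because lipid starvation can kill nearly all such cells within about eight hours.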